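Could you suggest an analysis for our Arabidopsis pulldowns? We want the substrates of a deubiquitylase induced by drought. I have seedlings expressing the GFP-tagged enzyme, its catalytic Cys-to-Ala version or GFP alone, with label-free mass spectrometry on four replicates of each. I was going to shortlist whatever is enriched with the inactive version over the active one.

Make two shortlists, wild type over GFP and mutant over GFP, starting at twofold enrichment and a 5% false discovery rate. Keep everything on either list, including proteins that only wild type recovers.

Your planned filter assumes that the mutant holds substrates longer. It can instead lose them, probably because free ubiquitin lodges in its active site. Evidence for this is limited, so blot your own pulldowns for ubiquitin. If strong bands at 8–17 kDa appear only with the mutant, put the reproducible wild-type-only binders first in line for deubiquitylation assays.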